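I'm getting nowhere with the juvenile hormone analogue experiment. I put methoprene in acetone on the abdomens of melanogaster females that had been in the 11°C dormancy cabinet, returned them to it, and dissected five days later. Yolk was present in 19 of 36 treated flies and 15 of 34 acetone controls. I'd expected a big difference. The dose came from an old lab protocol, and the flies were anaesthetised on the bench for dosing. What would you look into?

I'd look first at why 44% of your controls had yolk. Either many weren't dormant to begin with, or dosing roused them. Your 53% against 44% is also inconclusive, since at these numbers it's compatible with either no effect or a 30 point increase.

A poor baseline is my first bet. How long had they been in the cold? At 11°C, yolk is often common in the first two weeks, scarcest around week three, and common again by about week six, so dosing early or late could give controls like yours. Females can also start making yolk if they spend too long warm after eclosion. Collect within four hours, chill immediately, dose at about three weeks, and check the temperature at the shelf. The low point may differ in your strain, so confirm it in untreated flies at two, three and four weeks. Bench warming is next, particularly if whole racks sat out, although a few minutes is unlikely to explain it. Take out one vial at a time, dose on a chilled plate without CO2, and return it promptly.

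The methoprene may also be too weak or degraded. Make a fresh solution in glass, keep it tightly capped and dark at minus 20°C, and try 0.01, 0.1 and 1 µg per fly in about 0.2 µl of acetone, recording deaths. Check whether the old protocol gives a concentration or an amount per fly. Five days may also be short at 11°C, so add a ten day sample with its own controls, and record the most advanced egg chamber stage and yolky chamber count, which can reveal effects that yes/no scoring misses.

To separate these, dissect about 20 females on dosing day and split the rest of the cohort into untouched, anaesthesia only, acetone and methoprene groups, with about 30 each across several vials, scored blind. Yolk on dosing day or in untouched flies implicates time in the cold, the cohort or the cabinet. A rise only after anaesthesia or acetone implicates handling or solvent, while quiet controls and no response point to dose or response time.

Move a spare vial to 25°C for three days to confirm that they can make yolk. If they can, and fresh methoprene still does nothing, try pyriproxyfen, or give methoprene in the food to avoid anaesthesia altogether.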